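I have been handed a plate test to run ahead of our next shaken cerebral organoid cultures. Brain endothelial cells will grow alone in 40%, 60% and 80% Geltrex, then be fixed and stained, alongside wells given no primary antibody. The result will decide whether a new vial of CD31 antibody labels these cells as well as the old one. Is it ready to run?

Background from the secondary antibody is the first worry, and the no-primary wells cover it. Then there is the stripped-down setting, which can hide benefits that appear only in real use. Without tissue or shaking, 80% gel looks useless, although it delivers cells to an organoid as it degrades and survives handling that breaks 60% droplets.

My 80% wells will probably look just that poor. But this misleads only someone choosing a gel, and I am judging an antibody. The cells carry CD31 whether or not they join up.

I'll run it as written, compare the vials in matched wells at identical exposures, and accept the new one if it stains equally well.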